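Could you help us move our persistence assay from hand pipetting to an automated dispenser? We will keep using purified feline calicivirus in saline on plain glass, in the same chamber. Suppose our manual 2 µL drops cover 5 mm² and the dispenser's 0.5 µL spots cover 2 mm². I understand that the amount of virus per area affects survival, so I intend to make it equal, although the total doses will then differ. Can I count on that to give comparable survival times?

Yes. For purified feline calicivirus in saline on plain glass, infectious units per wetted area set how long virus stays detectable. Different doses laid down at one density last about equally long, while a dose given ten times the area lasts about a fifth of the time. Your virus, medium and surface all fit that description.

Loading the dispenser with your manual stock would fall short. On your figures, it would place a quarter of the dose on two fifths of the area, giving only about 60% of the manual density. Here is how to set it up.

1. Photograph both kinds of deposit against a scale on the glass you will use, and log their drying times. Take the most care over the areas, since any error there passes straight into the density.
2. Choose one target, such as 10⁴ TCID50/mm², where TCID50 is the median tissue culture infectious dose.
3. Calculate concentration as target density × footprint / volume. The manual drop needs 5 × 10⁴ TCID50 in 2 µL, or 2.5 × 10⁴ per µL. The dispensed spot needs 2 × 10⁴ in 0.5 µL, or 4 × 10⁴ per µL.
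4. Prepare both suspensions from one stock in the same saline. Confirm the delivered volume and titer as you would for any new instrument, and place one deposit on each piece of glass.
5. Store both sets together, for example at 25 °C and 50% relative humidity. Recover them in the same way, starting at deposition and continuing until no virus is found.
6. Drop the zero time point and fit log titer to log time. Give the time at which each curve reaches a common detection limit, with its confidence interval and starting density.

Should you later compare coatings, matching might remove only some of the difference, so you would try the most and least wettable first. For this transfer on plain glass, match the densities and go ahead.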